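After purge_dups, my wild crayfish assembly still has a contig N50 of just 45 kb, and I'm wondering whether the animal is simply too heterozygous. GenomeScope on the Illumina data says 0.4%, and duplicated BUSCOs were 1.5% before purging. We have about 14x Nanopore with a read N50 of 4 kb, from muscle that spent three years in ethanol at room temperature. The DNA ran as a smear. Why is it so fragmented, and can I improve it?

The problem is too little coverage from short, degraded DNA. Heterozygosity of 0.4% is modest, and with 1.5% duplicated BUSCOs there was little to purge. Crayfish genomes run to several gigabases and are packed with repeats that 4 kb reads cannot span, while 14x leaves some regions barely covered. The smear fits three years in warm ethanol, so re-extracting is unlikely to help much.

The real fix is a fresh animal. Flash-freeze muscle, avoiding gut and hepatopancreas, store it at -80°C and extract gently. Look for DNA mostly above 30 kb, then aim for at least 30x Nanopore with a read N50 over 20 kb, or 25 to 30x HiFi. Run a small pilot first, because crustacean DNA can block pores. Hi-C can then take you to chromosomes.

If this specimen is irreplaceable, repair the DNA, remove the shortest fragments if you have enough, and sequence to about 30x. A hybrid MaSuRCA assembly is also worth trying if you have 50x or more Illumina. Expect modest gains from either.

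If you mainly need genes, polish with the Illumina reads and scaffold with RNA-seq or a close relative's genome, treating reference-based joins as provisional. Compare complete BUSCOs before and after purging too, and return to the unpurged assembly if they fell.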